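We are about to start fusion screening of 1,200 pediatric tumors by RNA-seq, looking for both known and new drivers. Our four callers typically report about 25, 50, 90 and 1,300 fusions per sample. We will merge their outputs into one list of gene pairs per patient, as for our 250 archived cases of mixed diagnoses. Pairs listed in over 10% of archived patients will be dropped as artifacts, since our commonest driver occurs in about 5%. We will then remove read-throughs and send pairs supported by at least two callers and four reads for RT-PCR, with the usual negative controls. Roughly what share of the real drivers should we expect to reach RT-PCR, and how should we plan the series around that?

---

The share depends on what each filter costs. Requiring two callers and four reads might lose a tenth of drivers, mainly weakly expressed or awkwardly mapped ones, and removing read-throughs should cost only a few more. That suggests 85 to 90%, provided the archive filter is harmless.

However, your 5% describes patients who have a driver, while your 10% counts patients in whom any caller lists it, on any evidence. The commonest driver has about 13 true carriers among 250 and is dropped at 26 listings. One false listing per true carrier is enough.

Could random noise supply those? The most permissive caller makes about 325,000 calls across the archive, but spread over some 200 million possible pairs, they would almost never hit one pair 13 times. Errors concentrated on particular pairs are another matter. A driver with 500 supporting reads, leaking into neighboring libraries at 0.1 to 1% through index misassignment or carryover, sheds roughly one to five reads per carrier. A caller reporting 1,300 fusions probably accepts such traces. Mismapping between abundant or repetitive partners could add more.

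Your two-caller, four-read rule would reject most of these traces, but it comes after they have blacklisted the pair, even for a patient with hundreds of reads. RT-PCR negative controls cannot reveal this, because the pair never gets there. Rare new drivers should mostly escape, while your commonest ones are most exposed.

I cannot tell your leakage rate from here, but I consider this a substantial risk. If the affected pairs account for a quarter to a third of driver-positive cases, recovery would fall to around 60%, which is a rough scenario for the pipeline as written.

Before starting, rebuild the blacklist so that an archived patient counts only when the pair meets the two-caller, four-read standard. Then run the archive's independently confirmed drivers through the whole pipeline to see that they survive. If they do, plan RT-PCR capacity for roughly 85 to 90% of expressed fusion drivers, expecting somewhat less for novel ones.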